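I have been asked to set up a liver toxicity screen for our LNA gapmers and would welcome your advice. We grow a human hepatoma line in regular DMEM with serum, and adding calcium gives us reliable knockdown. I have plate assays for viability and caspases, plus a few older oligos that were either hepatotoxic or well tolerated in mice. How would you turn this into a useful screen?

Keep the calcium, but replace the glucose during dosing. In regular DMEM, hepatoma cells lean on glycolysis and may respond only faintly to a hepatotoxic gapmer, however good the knockdown. Feeding them galactose makes mitochondrial injury costly, which sharpens both the death and caspase responses.

Your dosing medium should be glucose-free DMEM with 10% FBS, 10 mM galactose and an extra 9 mM CaCl₂. Low-glucose DMEM will not do. Prepare a glucose version too, for comparison.

Start with your older oligos, because the supporting gapmer evidence is slim and they will show whether this works for your compounds. Run dilutions reaching about 3 µM, and try exposures of two to five days. A clean result on day one means little. Express each blank-corrected reading as a fraction of the untreated value with matching sugar and calcium.

Once untreated galactose cultures stay healthy and the toxic and tolerated groups separate, fix your timing and thresholds. Then flag new candidates whose toxicity climbs with concentration in galactose. Remember that immune-mediated and mouse-specific effects can still escape you.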